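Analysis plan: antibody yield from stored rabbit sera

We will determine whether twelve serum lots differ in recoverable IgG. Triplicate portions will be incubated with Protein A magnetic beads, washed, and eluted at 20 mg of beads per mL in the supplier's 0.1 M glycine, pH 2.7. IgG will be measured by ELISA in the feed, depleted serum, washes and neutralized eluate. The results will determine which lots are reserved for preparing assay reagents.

We will retain the supplier's elution conditions and compare yields directly. The primary outcome will be eluted IgG per milliliter of serum, reported for each lot with its mean and confidence interval. Lots will be compared by one-way analysis of variance after inspection of the residuals.

We considered whether the dense suspension calls for a screen of acetate strength. That need arises with 4-mercaptoethylpyridine (MEP) particles, which release antibody when the ligand becomes charged. At comparable concentrations they can retain most of it in 50 mM acetate, and roughly tenfold stronger buffer may help more than a lower pH. Support for that effect varies between laboratories, so anyone substituting MEP particles should test it on aliquots first.

Our beads carry Protein A, an affinity ligand for which acidic glycine is a well-established batch eluent. No acetate screen is therefore planned.

For routine quality control, we will calculate release as eluate IgG/(feed IgG − depleted serum IgG − wash IgG). One eluate per lot will also be examined by SDS-PAGE.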